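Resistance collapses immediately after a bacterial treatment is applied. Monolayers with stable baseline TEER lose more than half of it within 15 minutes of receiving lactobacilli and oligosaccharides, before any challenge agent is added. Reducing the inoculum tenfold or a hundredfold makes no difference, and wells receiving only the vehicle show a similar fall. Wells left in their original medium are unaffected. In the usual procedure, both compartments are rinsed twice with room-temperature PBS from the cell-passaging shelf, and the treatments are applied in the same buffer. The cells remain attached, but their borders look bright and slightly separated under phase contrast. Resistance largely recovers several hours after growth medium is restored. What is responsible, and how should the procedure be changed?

The PBS is almost certainly responsible. Passaging PBS normally lacks calcium and magnesium, and removing calcium opens cell junctions within minutes. This explains the vehicle effect, bright borders and recovery in medium. Cooling and repeated rinsing add stress.

- Rinse once, gently, with 37 °C HBSS containing calcium and magnesium.
- Apply treatments in antibiotic-free culture medium, or in that HBSS with 10 to 25 mM HEPES for short exposures.
- Allow 30 to 60 minutes after the change before taking baseline TEER, and measure at a consistent temperature.

To confirm, compare warm PBS with and without calcium and magnesium on spare inserts for 15 minutes. If both cause a fall, check buffer pH and osmolality, and replace rinsing with partial medium exchanges. Repeat the affected experiments, as they cannot show a treatment effect.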